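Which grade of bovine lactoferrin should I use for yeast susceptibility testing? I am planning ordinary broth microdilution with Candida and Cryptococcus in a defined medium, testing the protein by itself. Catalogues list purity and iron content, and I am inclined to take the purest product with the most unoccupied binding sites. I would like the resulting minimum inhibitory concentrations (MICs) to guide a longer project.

Get two sources, ideally including one with known activity, and compare them before committing. Those catalogue figures do not reliably predict potency. A top-purity product can require about eight times the concentration of a less pure dairy powder, even following the same iron depletion. Only a few products support this, so it is no rule that cruder is better.

Start with replicated MICs for both in the same run, using your strains and medium. If the values are measurable and no further apart than your replicates, write down the lot and get on with the project.

If they are clearly apart, separate the influence of iron from that of source:

1. Reserve an untreated sample of each product.
2. Make a low-iron sample of each by dialysis against citrate at pH 3 for 24 hours, followed by water for 24 hours.
3. Make a loaded sample of each using ferric nitrilotriacetate at two irons per protein molecule. Incubate at pH 7.4 for 1 hour, then remove excess iron by dialysing against water for 48 hours.
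4. Redetermine protein concentrations. Dialysis can dilute a sample and make it look less potent.
5. Quantify iron by ICP-MS. Percent saturation is 100 × moles of iron / (2 × moles of protein).
6. Assay the six samples together, looking within each product for iron's effect and across the depleted samples for the effect of source.

Expect an active powder to lose measurable activity at roughly 70% saturation, and expect no gain from depleting powder that already holds little iron. If the weaker product improves enough to close the gap, iron is the indicated cause. If it still trails at comparably low saturation, the products differ in some other way that this test cannot name. The reason for such gaps is unknown, and minor gel bands are not an established guide to potency.

Buy the lot whose measured MIC suits your project.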